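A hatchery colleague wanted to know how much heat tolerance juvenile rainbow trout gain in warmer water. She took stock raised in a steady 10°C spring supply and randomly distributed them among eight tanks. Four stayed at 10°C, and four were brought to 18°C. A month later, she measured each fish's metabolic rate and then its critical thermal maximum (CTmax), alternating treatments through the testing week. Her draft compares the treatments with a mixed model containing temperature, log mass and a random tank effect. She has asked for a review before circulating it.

The analysis fits the design, and she should go ahead.

The history of the cold fish is worth a look in any acclimation experiment. If they have previously been kept warm or put through a warm CTmax trial, they may retain extra heat tolerance and a lower metabolic rate even after a month of cooling. That can happen when individuals are swapped between treatments, and warm holding beforehand may matter too. Here the stock came from steady 10°C water, the cold group stayed there, and no fish faced a second heat trial. There is no warm history behind the cold measurements and no order effect to estimate.

She can finish in the usual way.

First, she should retain `trait ~ temperature + log(mass) + (1 | tank)`, using CTmax in degrees and the natural log of metabolic rate. The tank term properly recognizes that there are four independent units at each temperature.

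Second, she should plot residuals by treatment and against mass. If the treatments differ in spread, each should have its own residual variance.

Third, she should give the 18°C minus 10°C contrast for each trait with a confidence interval, using degrees of freedom that reflect the number of tanks. The CTmax contrast is the mean gain in heat tolerance. Exponentiating the metabolic contrast gives the fold difference at equal mass.

Finally, her methods should state the stock temperature, acclimation time, heating rate and endpoint, and that metabolism was measured first. The estimates describe the average response of this stock after one month. They require neither a correction nor further trials.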